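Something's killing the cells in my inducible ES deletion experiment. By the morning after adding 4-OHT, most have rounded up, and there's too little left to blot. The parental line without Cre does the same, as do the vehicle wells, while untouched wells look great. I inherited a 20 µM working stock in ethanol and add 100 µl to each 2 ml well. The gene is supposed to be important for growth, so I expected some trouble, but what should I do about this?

The ethanol is killing them. Adding 100 µl to 2 ml gives nearly 5%, and you want 0.1% or less. Death in the vehicle and parental wells fits that, so this tells you nothing about your gene yet. Your 4-OHT dose of about 1 µM is reasonable, but the stock is far too dilute.

1. Make a fresh 1 mM stock in ethanol, about 0.39 mg/ml, warming briefly if needed. Store aliquots dark and tightly capped at minus 20 °C.
2. Dilute it 1:1,000 into warm medium for 1 µM, then feed the cells with that. Give vehicle wells 0.1% ethanol.
3. Start with healthy, unexposed cells, and try 0.1, 0.5 and 1 µM for 24 to 48 hours, including the parental line.
4. Check deletion by PCR at 48 hours, and blot at 24, 48, 72 and 96 hours to catch protein loss before growth fails. Keep the lowest dose that deletes fully.

If you must start today, 10 µl of the old stock per well gives 100 nM and 0.5% ethanol, which is usually tolerated and often enough to delete, though an inherited stock may have lost potency.

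A real growth phenotype should appear over days, and only in induced floxed cells. A CreER line without the floxed allele will separate that from Cre toxicity.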